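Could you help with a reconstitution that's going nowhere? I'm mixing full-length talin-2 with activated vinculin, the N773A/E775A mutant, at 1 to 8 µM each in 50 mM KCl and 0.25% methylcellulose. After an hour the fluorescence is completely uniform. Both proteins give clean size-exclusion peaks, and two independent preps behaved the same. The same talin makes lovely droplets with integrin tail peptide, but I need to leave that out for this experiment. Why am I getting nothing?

Your vinculin is most likely still too closed to engage autoinhibited talin. Its head holds its tail through two contacts, and N773A/E775A weakens only one. The peptide opens talin directly, and those droplets argue against a bad prep.

I would add K944Q, R945Q and K1061Q to your mutant to disrupt the second contact. That should condense wild-type talin-2 in your low-salt, crowded buffer, though other conditions may differ. Test each protein alone and together, keeping talin plus peptide as your positive control.

If that is insufficient, weaken talin-2's F3-R9 contact with E1772A, then try also destabilising R3 to expose vinculin-binding sites. PIP2-containing membranes are an alternative activator, though condensation then happens on the membrane. Use wild-type vinculin there, since the tail substitutions may affect lipid binding.

Less likely, you are just below the phase boundary. While cloning, check salt carried in from the stocks and try 25 mM final KCl with 0.5% methylcellulose. Droplets there would let you keep your current proteins.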